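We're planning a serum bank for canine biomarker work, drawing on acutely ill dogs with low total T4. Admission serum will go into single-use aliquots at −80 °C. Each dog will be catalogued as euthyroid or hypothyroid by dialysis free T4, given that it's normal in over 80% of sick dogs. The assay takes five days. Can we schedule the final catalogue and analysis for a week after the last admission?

Repeated thawing is what usually worries people about banks, and your single-use aliquots prevent it. Your timetable, however, trusts a classifier in one difficult corner of the population on the strength of its overall record. Errors are seldom spread evenly, and a good average can hide a subgroup containing nearly all of them. Misleadingly low free T4 can be far more common in dogs with low total T4, the very dogs you're banking. Your "hypothyroid" shelf could fill with euthyroid animals, and a supposed thyroid biomarker might merely track illness.

A week is too soon. In this subgroup, as few as 41% or as many as 97% of euthyroid dogs have normal dialysis free T4. Results are uneven across laboratories and measurement conditions, and we don't yet know why, so your problem could be small or large. Ask your provider for its numbers in sick euthyroid dogs with low total T4, and use them to plan follow-up capacity.

Keep the labels provisional, since low free T4 during illness can't establish hypothyroidism. Retest at the same laboratory after recovery, two to four weeks after discharge, and schedule analysis about five weeks after the last discharge, allowing longer to investigate dogs that stay low.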